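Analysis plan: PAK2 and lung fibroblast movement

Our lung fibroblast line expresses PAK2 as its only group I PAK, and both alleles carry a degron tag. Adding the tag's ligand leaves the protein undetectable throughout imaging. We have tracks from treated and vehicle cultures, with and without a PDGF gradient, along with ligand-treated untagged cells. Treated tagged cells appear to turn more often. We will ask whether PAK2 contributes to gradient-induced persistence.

Wandering tracks can arise from lost PAK function or, with kinase inhibitors and kinase-dead mutants, apparently from inactive PAK scaffolding excess PI3K signalling. That second route varies between labs and needs checking by phospho-AKT, cortactin rings and PI3K co-inhibition wherever inactive protein remains. Our treatment removes the protein, so the standard comparison applies.

We will calculate net displacement over path length for equal durations, subtract no-gradient values, and compare ligand with vehicle across independent experiments. A reduction confined to tagged cells will indicate that PAK2 protein contributes.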